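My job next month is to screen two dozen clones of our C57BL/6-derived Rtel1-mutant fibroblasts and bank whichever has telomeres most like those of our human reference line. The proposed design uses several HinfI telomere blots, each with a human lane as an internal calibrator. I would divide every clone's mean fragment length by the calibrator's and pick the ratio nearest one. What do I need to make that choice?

A calibrator helps with differences between blots, but a ratio of one only tells me that the fragments match. In mouse fibroblasts of this background, the gel mean runs some 10 kb over the sequenced median repeat length. For human cells the difference can be nearer 5 kb. My winning clone could therefore have far shorter repeats than the reference, and a better clone might look too long.

Could I just take off 10 and 5? The human figure and the deceptive match both rest on one mouse line and one engineered human line, so I can't assume that the numbers transfer to mine.

I'll use the blots to shortlist clones, deliberately including several that run above the human lane. Those and the reference will go into multiplexed NanoTelSeq, which reads repeat tracts on long molecules and needs 1–10 µg of high-molecular-weight DNA per sample. Truncated reads would distort the lengths, so I'll sort by descending read length and accept reads longer than the running median telomere length plus 100 nucleotides.

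I'll bank the clone whose sequenced median is closest to the reference.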